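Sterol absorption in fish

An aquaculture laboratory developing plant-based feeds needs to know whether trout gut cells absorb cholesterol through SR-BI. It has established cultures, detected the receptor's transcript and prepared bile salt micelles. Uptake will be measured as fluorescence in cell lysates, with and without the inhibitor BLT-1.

Most workers would reach for 22-NBD-cholesterol and replicate generously. Yet no sample size rescues an unresponsive probe. In Caco-2 cells supplied with micelles, BLT-1 leaves NBD readings essentially intact while eliminating over 60% of 21-methylpyrenyl-cholesterol uptake.

Because findings differ among laboratories, try both in the trout cells and design around the tracer that responds. Accept NBD as a passive comparator only after carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests, since its uptake can diminish in SR-BI-deficient mouse macrophages and in Caco-2 under high-dose ezetimibe.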